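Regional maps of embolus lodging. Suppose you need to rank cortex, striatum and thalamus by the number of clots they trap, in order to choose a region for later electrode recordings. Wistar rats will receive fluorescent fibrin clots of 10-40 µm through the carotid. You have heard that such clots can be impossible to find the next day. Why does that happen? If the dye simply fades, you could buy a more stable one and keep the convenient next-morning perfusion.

The cause is unknown. Label loss is possible, as are dissolution in the lumen, washout, and degradation after crossing the wall. A better dye therefore cannot be counted on, so change the timing.

1. Mix in a few polystyrene beads of another colour, because they stay visible and confirm delivery.
2. Perfuse within about an hour, since next-day sections may hold nothing to map.
3. Exclude brains with far too few beads, so that failed injections don't distort the map.
4. Rank the regions from these early clot counts.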